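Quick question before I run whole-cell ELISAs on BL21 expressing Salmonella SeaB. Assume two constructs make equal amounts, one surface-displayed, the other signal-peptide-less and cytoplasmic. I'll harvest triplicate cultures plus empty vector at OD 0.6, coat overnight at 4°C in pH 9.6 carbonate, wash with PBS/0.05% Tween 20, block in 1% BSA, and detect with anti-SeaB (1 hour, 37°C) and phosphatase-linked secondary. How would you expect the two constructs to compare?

Suppose we got a misleading answer while the empty vector looked clean. The step to suspect is coating, because cells that leak overnight could release SeaB onto the plastic before blocking, and the empty vector has none to release. Tween might then expose more.

How much damage would we need? With equal expression, erasing the difference would take exposure of a large share of the cytoplasmic pool, or very efficient capture of released protein. Cold pH 9.6 carbonate stresses E. coli and will damage some cells, but it is far milder than alkaline lysis, and an antibody must cross both membranes and the wall to reach the cytoplasm. Tween 20 at 0.05% is poor at opening that envelope. Any released SeaB also competes with all the other leaked proteins for the plastic. We therefore expect some background, and our signal-peptide-less construct is well placed to reveal it.

So the surface-displayed construct should give a clearly higher signal, with the cytoplasmic one near or modestly above empty vector. We can run it as planned, matching cell numbers and reading before the substrate reaction saturates. If the cytoplasmic signal is unexpectedly high, we should check for leakage by staining fresh cells in suspension.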